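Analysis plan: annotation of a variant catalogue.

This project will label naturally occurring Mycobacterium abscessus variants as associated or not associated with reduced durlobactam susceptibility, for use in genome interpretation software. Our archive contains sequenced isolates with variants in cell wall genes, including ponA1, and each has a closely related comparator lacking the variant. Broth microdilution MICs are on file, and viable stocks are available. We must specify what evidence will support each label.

Durlobactam resistance in this species can be large on agar and almost undetectable in broth. PonA1 loss can increase the agar MIC over sixteenfold while the liquid value doubles at most. Labels based on our archived MICs could therefore declare important variants harmless.

Agar dilution will supply the primary outcome. Each isolate, its comparator and the type strain will be spotted together (15 µL, OD600 0.05) onto 7H10 agar in 48-well plates containing no drug or twofold steps from 1 to 128 mg/L. We will read the lowest concentration preventing visible growth after five days at 37 °C, using locally validated scoring rules and expecting about 8 mg/L for the type strain.

A variant-to-comparator MIC ratio of at least four, independently reproduced, will earn the label "associated", without implying a clinical breakpoint. Variants with only unchanged broth values will remain "unresolved", and ponA1 truncations will be retested first. Because existing evidence covers one strain background, we will tabulate agreement between formats by lineage.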